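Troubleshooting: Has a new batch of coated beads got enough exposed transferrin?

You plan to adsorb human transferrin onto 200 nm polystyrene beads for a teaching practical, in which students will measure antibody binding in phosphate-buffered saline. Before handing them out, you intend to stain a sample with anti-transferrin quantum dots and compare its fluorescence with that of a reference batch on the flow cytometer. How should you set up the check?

Wash the beads and label them in the saline that the class will use. Titrate the probe to a plateau, subtract probe-only blanks, and keep both batches at the same particle concentration, since each event sums many beads.

Buffer staining misleads when it is used to predict binding in serum or plasma, where such beads can give a fifth of the signal or less. Yours will only be used in buffer, so the ordinary measurement answers the question. Accept the batch if its plateau matches the reference within your usual tolerance.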